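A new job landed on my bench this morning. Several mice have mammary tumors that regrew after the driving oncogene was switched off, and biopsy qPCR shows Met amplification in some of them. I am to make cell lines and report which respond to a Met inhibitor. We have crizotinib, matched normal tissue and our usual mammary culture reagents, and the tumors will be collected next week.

Cells with extra copies of Met can still need its ligand, hepatocyte growth factor (HGF), to divide. Culturing them may take away their stromal supply, and I cannot count on serum, EGF or insulin to fill the gap. If my controls sit idle, crizotinib will seem to do nothing. So HGF has to be here before collection day.

I will plate each digest in DMEM containing 10% serum, 1% glutamine stock, 1% penicillin/streptomycin, 10 ng/mL EGF and 5 µg/mL insulin, leaving out the transgene inducer. Most cells will get 250 ng/mL recombinant HGF immediately, and a smaller dish will go without. Any tumor of uncertain copy number gets split between the two media.

At early passages I will compare Met copy number with the tumor's by qPCR, normalizing to a reference gene and normal tissue. A drop would suggest that other cells are taking over or the amplicon is being lost. Once vials are frozen, I will find the lowest HGF dose that maintains growth and amplification, since my starting dose is no proven optimum.

Every line, including a non-amplified one, will then spend three days in vehicle, HGF, 500 nM crizotinib, or HGF plus crizotinib. I will work out log2(final count/starting count) and judge each drug well against vehicle at the same HGF level.

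A ligand-dependent line should gain doublings with HGF and lose them under drug. A Met-independent line should grow about equally throughout. Drug-sensitive growth without supplement would point to constitutive or autocrine signaling, and a line shown to be ligand-independent can go without HGF. I will never score resistance against a stationary control. I also want to see phospho-Met go up with ligand and down with inhibitor.

Direct evidence is sparse, other labs' experience is mixed, and deriving cells in HGF may itself favor dependence. My unsupplemented dishes are how I will check.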